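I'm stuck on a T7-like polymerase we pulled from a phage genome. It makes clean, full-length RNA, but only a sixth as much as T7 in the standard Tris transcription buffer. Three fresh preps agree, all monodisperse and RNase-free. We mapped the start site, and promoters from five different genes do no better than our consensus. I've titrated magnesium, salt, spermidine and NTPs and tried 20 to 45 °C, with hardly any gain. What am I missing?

My best bet is pH, which your titrations have left untested. Standard transcription buffer was optimized for T7, and a relative can peak sharply near pH 6.5, with several times the yield it gives in that buffer. Even a screen down to 7.0 can miss most of the gain. Tris also drops about 0.03 pH units per degree of warming, so your temperature series changed both at once.

I'd work through these in order:

1. The pH or anion may be wrong. Not every relative prefers acid, so screen pH 6 to 9 in half-unit steps, extending the range if an edge wins. Tris buffers poorly below 7, so use 40 mM MES at 6.0 and 6.5, HEPES at 7 to 8 and Bis-Tris propane above that, overlapping at one pH to catch buffer effects. Set the pH at reaction temperature with NTPs and magnesium present. At the best pH, replace chloride with magnesium acetate and 0 to 150 mM potassium glutamate, since a chloride titration can hide a benefit from salt.
2. The enzyme may die during the reaction. Sample at 5, 15, 30, 60 and 120 minutes beside T7. If it starts well and plateaus early, and fresh enzyme restarts it, add 10 mM fresh DTT, 0.1 mg/mL BSA and 0.01% Triton X-100.
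3. Initiation or promoter escape may be limiting. Look for abortive products on a 20% denaturing gel, since an ordinary gel misses them. If they dominate, use the first 10 to 20 transcribed bases of a strong native gene. Also compare supercoiled and linear templates by total incorporation, as a large gain with supercoiling suggests difficulty melting the promoter.
4. The construct may be impaired, which identical, monodisperse preps would not reveal. Check the annotated start codon and remove any tag, especially at the C terminus, where T7 tolerates additions poorly.

Run the pH screen and time course first, since both fit in a day and separate a slow enzyme from a short-lived one. Recheck magnesium around any winner, and confirm on a denaturing gel that the RNA is still full length.

If nothing helps, it may need a phage or host factor, or simply be slower than T7, which is an unusually productive enzyme. With RNA this clean, using three to five times more polymerase and incubating longer is a reasonable solution.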